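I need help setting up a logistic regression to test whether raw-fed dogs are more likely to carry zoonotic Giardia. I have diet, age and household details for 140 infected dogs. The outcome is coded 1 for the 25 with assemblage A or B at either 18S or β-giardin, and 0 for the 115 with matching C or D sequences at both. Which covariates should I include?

Fix the outcome before choosing covariates, because your 115 zeros are really undetermined. Both PCRs often miss B alongside C or D, so matching sequences can conceal carriers and distort your odds ratio. Run glutamate dehydrogenase on every extract, and confirm with known mixtures that your panel detects A and B. Code 1 for either assemblage reliably found anywhere, and 0 only where assays covering both succeeded and found neither. Leave the remainder undetermined, report their number by diet, and see whether your conclusion survives different assumptions about them.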